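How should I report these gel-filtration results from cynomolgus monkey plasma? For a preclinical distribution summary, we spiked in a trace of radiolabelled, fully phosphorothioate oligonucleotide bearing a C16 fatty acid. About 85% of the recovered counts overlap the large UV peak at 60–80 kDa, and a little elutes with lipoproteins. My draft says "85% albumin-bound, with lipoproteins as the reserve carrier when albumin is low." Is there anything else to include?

The fully phosphorothioate backbone matters here, because it binds proteins without any help from the fatty acid. Histidine-rich glycoprotein (HRG) can bind it at low-nanomolar concentrations while remaining hidden beneath albumin's UV peak. For now, write "85% of recovered counts eluted at 60–80 kDa."

To divide that signal among carriers, measure binding-site concentrations (C) and Kd values for monkey albumin, HRG, transferrin, HDL and LDL, testing the unconjugated oligonucleotide too. Calculate w = C/Kd for each, and take w/(1 + Σw) as its approximate share. Albumin may well lead, but recalculate without it before naming a reserve carrier. A micromolar protein with a Kd of a few nanomolar scores in the hundreds and can outrank the lipoproteins, leaving the peak where it was.

Support for this is sparse, comes from mouse plasma and human proteins, and does not confirm HRG. Check your monkey plasma by depleting albumin and HRG, separately and together, and adding each back. Repeat at therapeutic concentrations, where a scarce carrier may fill up.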